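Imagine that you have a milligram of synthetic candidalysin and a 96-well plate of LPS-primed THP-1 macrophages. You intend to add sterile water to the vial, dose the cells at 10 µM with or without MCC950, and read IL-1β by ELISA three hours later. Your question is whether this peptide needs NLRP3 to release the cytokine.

The sterile water is what should catch your eye. It leaves candidalysin in microparticles, about tenfold less cytotoxic to these cells than peptide started in DMSO. That suspension releases IL-1β through NLRP3, while 1 µM DMSO-prepared peptide does so independently of it. Your solvent can decide your answer. So put 302 µL of neat DMSO on that milligram, making 1 mM, and work near 1 µM. Labs disagree here, so inspect your lot under the microscope, and name NLRP3 only if MCC950 also inhibits a particle-free preparation.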